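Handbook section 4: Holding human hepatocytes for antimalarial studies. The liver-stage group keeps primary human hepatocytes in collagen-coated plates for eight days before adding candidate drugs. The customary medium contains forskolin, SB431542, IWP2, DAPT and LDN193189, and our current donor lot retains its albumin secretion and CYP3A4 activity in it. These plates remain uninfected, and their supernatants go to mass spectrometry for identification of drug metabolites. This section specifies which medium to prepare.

A medium that preserves hepatocyte differentiation can still support malaria schizonts poorly, so additives need individual testing when parasite growth is the readout. These plates contain no parasites, and hepatocyte function is exactly what they must deliver.

1. Prepare the customary five-compound medium, because it maintains the differentiated state needed for drug metabolism.
2. Confirm enzyme activity before dosing, because thaws vary.
3. Include cell-free drug wells, so that chemical breakdown is not mistaken for metabolism.
4. Dose and sample as usual, since nothing here calls for rebuilding the medium.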